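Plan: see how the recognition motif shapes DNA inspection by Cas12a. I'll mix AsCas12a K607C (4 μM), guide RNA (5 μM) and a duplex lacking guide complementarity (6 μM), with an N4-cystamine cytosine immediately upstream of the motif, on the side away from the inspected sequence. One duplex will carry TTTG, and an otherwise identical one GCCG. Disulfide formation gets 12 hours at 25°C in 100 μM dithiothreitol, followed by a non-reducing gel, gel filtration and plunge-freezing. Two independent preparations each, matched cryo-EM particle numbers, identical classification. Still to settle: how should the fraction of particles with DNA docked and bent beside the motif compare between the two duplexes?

With K607C, expect a low docked and bent fraction for both duplexes, with much or all of the normal TTTG advantage lost. The cysteine should be moved before making grids.

An intact enzyme should favour TTTG, because gripping this protospacer-adjacent motif (PAM) anchors the duplex while the neighbouring DNA bends for inspection. Without guide complementarity, there is no RNA–DNA hybrid to stabilise binding, so docking depends heavily on those PAM contacts.

An engineered tether would be of little concern if it left that recognition surface intact. However, Lys607 is one of the main PAM-reading residues in AsCas12a. It reaches into the minor groove and hydrogen-bonds with bases of the T-rich motif. Cysteine has neither its reach nor its positive charge, so the substitution removes a contact that distinguishes TTTG from GCCG. Attaching DNA there may also pull it out of register.

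Both duplexes could still crosslink over 12 hours at micromolar concentrations, so a shifted band and clean gel-filtration peak would not establish proper docking. Similar particle fractions would then say little about the motif's normal role.

Keep Lys607 and choose a surface residue near the upstream modified cytosine that does not read the PAM. Confirm that the new variant cleaves a matching TTTG target, including when tethered, and still discriminates against GCCG. With that construct, TTTG should give the larger docked and bent fraction.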